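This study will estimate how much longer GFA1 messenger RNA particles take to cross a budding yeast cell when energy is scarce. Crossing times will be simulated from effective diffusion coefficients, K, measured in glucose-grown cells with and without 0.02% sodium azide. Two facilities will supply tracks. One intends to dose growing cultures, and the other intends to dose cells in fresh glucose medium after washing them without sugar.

Both facilities will follow one written delivery procedure, each including identically handled azide-free controls. In glucose-grown budding yeast, direct dosing slows GFA1 particles about twice as much as dosing after a sugar-free wash, so pooling the two would make the predicted delay depend on each facility's share of tracks. Slowing will be calculated as 1 − K(treated)/K(control). Because it need not arise from ATP loss alone, we will describe the simulated delay as an effect of azide, and publish the exact procedure beside it.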